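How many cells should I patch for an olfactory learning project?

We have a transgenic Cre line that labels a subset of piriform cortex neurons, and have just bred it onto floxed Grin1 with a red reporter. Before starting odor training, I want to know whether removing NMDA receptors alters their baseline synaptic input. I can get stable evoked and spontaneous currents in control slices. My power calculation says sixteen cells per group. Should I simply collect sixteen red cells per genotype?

Measure the NMDA/AMPA ratio in every red cell before counting it toward your sixteen. The reporter tells you that Cre acted at the reporter locus, which leaves open whether the neuron lost its NMDA receptors.

Drivers differ enormously here. In hippocampal neurogliaform cells, floxed Grin1 gives almost total loss with Nkx2.1-Cre. With Htr3A-Cre, expect complete loss in just a quarter or so, while about half keep ratios over 1, despite embryonic expression. Waiting until the third postnatal week brings no improvement. Those figures have a narrow evidence base and may not apply to piriform cortex, so start with a pilot.

1. Keep GABA receptors blocked. After collecting baseline activity, take the peak evoked AMPA current at −70 mV. Wash in an AMPA antagonist, move to +50 mV, and take the NMDA peak at the same stimulus strength. Divide the second peak by the first. Apply AP5 in several cells to verify the current.

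2. Do likewise in control animals of the same age, targeting the same lineage. Plot their full range and use its lower edge as your threshold. A mixed mutant population may show a cluster at zero and a spread reaching well into that range.

3. Look at NMDA amplitudes themselves. AMPA currents can grow after receptor loss and pull the ratio down further. Describe cells by function, since this is not genotyping.

4. Set total mutant recordings to sixteen divided by the affected fraction. If half qualify, you need 32. If you require nulls and a quarter qualify, you need 64.

5. Graph each outcome against the ratio and summarize either side of the threshold separately. An even mixture can hide half your effect.

6. Keep the escapers, and patch unlabeled neurons of the same type nearby. If both look wild type while affected cells differ, the change is probably cell autonomous. If everything shifts, suspect the network.

For recordings where the ratio is unobtainable, validate a stand-in against it first, and never test that stand-in as an outcome. Should the pilot show uniform loss, your original plan is fine.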